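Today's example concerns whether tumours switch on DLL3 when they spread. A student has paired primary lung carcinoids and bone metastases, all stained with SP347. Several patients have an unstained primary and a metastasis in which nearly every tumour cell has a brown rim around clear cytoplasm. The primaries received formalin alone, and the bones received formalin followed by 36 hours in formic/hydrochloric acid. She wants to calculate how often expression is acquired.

Before she divides anything, ask what else differs within each pair. Only the metastasis sat in strong acid. You may think that makes her finding more convincing, since acid destroys antigen and the stain appeared anyway. But exposure this long can also put membrane staining on cells that lack DLL3. Real expression is typically granular and cytoplasmic. Her processing alone could produce the switch she hopes to count.

So she should score cytoplasm and membrane separately, and classify every rim-only metastasis as "indeterminate, possible decalcification artefact", even if all its cells stain. Those pairs stay out of the count of gains. Nor can she count them as remaining negative, because the acid might have erased true granules. Metastases with granular cytoplasm can count as positive.

Next she should seek undecalcified or validated, gently decalcified tissue from those same metastases, and report how many pairs remain unresolved. Recutting will not help. The evidence is limited to cell lines and offers no correction factor, but she can test her protocol by processing known negative material identically.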